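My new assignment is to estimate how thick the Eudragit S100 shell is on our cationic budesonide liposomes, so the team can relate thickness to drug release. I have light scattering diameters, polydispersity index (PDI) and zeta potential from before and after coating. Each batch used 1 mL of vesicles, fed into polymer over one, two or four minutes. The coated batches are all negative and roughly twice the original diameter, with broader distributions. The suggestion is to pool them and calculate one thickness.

The arithmetic is simple: apparent thickness = (coated diameter − bare diameter)/2. But it only describes a shell if each measured particle holds one vesicle. A doubled diameter would imply a shell as thick as the vesicle's radius, and with the broader distributions I suspect clusters.

Does agreement among the batches reassure me? It shouldn't. Those feeds work out to about 17, 8 and 4 µL/s, all slow. In each, the first liposomes had time to become negative while positive ones were still arriving, and the two probably stuck together. Pooling could give me a very precise cluster size, which the release model would then treat as a diffusion barrier.

So I need better material before I calculate anything.

1. I'll remeasure size, PDI and zeta on the bare stock.

2. I'll put 1 mL of 5 mM lipid into 1 mL of 2.5 mg/mL S100 in 100 mM phosphate at pH 8, with 30 minutes of stirring at 1000 rpm on ice.

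3. Most importantly, I'll replicate three deliveries: the old two-minute feed, a four-second feed (250 µL/s) and one fast push. If all the vesicles switch sign together, they should repel. I'll keep the delivery that repeatedly gives the lowest size and PDI, and believe that speed is immaterial only if the push doesn't help either.

4. If they still clump, I'll try harder stirring and more dilute lipid, then S100 above and below 2.5 mg/mL with everything else fixed. Too little causes aggregation, but I can't assume extra will cure it.

5. I'll get electron micrographs, since negative zeta only shows adsorption and even a low PDI can hide clusters.

6. Once I see mostly separate vesicles, I'll apply the formula, label the result an apparent hydrodynamic thickness, and send those batches for release testing.

The speed effect rests on a single formulation, so I won't promise the team any particular reduction.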